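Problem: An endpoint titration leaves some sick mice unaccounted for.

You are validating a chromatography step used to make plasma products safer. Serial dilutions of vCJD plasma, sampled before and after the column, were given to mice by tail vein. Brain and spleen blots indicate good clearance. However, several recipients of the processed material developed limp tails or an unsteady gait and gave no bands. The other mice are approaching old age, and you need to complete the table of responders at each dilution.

Likely cause: The mice may have a form of prion disease that these blots miss. Intravenous blood products can cause prion protein (PrP) deposits detectable only in stained spinal cord, or brain lesions with no demonstrable abnormal PrP. Both can transmit, and both leave the spleen negative. Blots may overlook around half of sick mice. Because plasma favours these forms, apparent clearance can partly reflect a change in presentation.

Remedy: Start by documenting limb and tail strength throughout the colony. Necropsy every dilution group, the healthy survivors included, together with equally old recipients of uninfected plasma. Silent spinal deposits can turn up after two years.

Remove the whole cord with its dorsal roots. This is the most important change. Fix cervical, thoracic and lumbar portions, freezing only short pieces between them, since lesions may be segmental. Divide the spleen and the brain, with brainstem, into fixed and frozen halves.

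Blot frozen brain and spleen after proteinase K digestion, and perform PrP immunohistochemistry on every fixed tissue regardless. SAF-32 is a suitable antibody once pretreatment has been checked on positive and aged negative cord. Have a blinded reader grade spongiform change and neuronal vacuoles on haematoxylin and eosin sections, region by region, using the controls to set cutoffs.

Enter any mouse with resistant PrP or specific deposits as infected, flagging spinal-only and symptomless cases. Enter unexplained signs or excess lesions alone as suspected. A negative entry requires no signs, lesions or abnormal PrP, and becomes indeterminate if cord histology is missing. Investigate suspects for other illnesses, with bioassay if needed. Negative PMCA or RT-QuIC does not clear them.

At each dilution, compute 1 − (post-column attack rate / pre-column attack rate), with confidence intervals, for blot positives, all infected, and infected plus suspected. Refit the titres likewise. Whether your column allows atypical breakthrough is unknown, but clearance that dwindles across these counts suggests it.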